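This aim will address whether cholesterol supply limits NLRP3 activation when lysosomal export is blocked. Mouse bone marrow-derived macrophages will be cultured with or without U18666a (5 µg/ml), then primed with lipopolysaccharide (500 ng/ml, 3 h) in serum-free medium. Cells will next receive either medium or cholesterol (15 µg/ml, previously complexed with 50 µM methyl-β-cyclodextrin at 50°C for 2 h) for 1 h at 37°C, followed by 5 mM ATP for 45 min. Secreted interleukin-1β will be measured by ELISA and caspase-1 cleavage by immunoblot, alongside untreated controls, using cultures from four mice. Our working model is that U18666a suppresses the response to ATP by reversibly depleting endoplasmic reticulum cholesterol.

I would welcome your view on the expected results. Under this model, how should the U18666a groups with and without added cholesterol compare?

U18666a blocks NPC1-dependent export of cholesterol from lysosomes, reducing delivery to the endoplasmic reticulum. Methyl-β-cyclodextrin bypasses that block by donating cholesterol to the plasma membrane, from which it can reach the endoplasmic reticulum within the hour allowed. Adding it after LPS focuses the comparison on activation.

Cholesterol crystals can themselves activate NLRP3, so it is worth asking whether they could imitate a rescue. The dose is about 39 µM, and with only 50 µM cyclodextrin some may well remain undissolved. However, a substantial crystal response requires phagocytosis and lysosomal damage, and typically takes roughly hundreds of micrograms per millilitre over several hours. Here there is at most 15 µg/ml, present for no more than 105 minutes. Even if much of it precipitated, its contribution should be small beside the rapid, strong response to 5 mM ATP, so it is unlikely to alter the comparison.

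Under the model, U18666a-treated cells given medium alone should release little IL-1β and show a weak cleaved caspase-1 band after ATP. Those given cholesterol should show clearly more caspase-1 cleavage and IL-1β secretion, with the same direction of change across the four mice. Recovery may be partial, depending on how much cholesterol is delivered in an hour, but both readouts should move back towards those of cells given LPS and ATP without U18666a.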